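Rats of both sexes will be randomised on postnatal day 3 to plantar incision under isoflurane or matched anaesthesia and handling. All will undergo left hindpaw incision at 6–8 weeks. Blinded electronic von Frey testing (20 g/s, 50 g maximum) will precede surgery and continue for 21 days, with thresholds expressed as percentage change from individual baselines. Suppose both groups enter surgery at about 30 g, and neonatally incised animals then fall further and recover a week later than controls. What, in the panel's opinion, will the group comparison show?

The neonatal procedure involves more than the cut. Isoflurane can affect the developing nervous system, while separation from the dam, cooling and handling can alter later stress responses. Your controls share these exposures, and the anaesthetic is brief, so they are unlikely to create a week's difference between groups. Skin preparation and any suture can irritate the paw or attract maternal licking, but these are short-lived parts of the surgical injury you are modelling.

The probe also does more than measure, because repeated pressure can sensitise a wound or teach an animal to withdraw early. Both groups have the same schedule, mesh floor and ramp, however, so this would need to act very unevenly to explain the result. At 20 g/s, a 30 g threshold is reached in about 1.5 s, comfortably before the 50 g limit. Reaction time adds a little force to each reading, but should do so similarly in both groups, and postoperative thresholds move away from the ceiling.

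Percentage change could mislead if neonatal injury had raised adult baselines, as it sometimes does, because falling to the same final threshold would then look like a larger response. Here both groups start at about 30 g, so percentages and grams tell the same story. For illustration, falls to 15 g and 9 g would be reductions of 50% and 70%.

The comparison should therefore show greater and longer-lasting mechanical hypersensitivity in the neonatally incised rats, with a deeper percentage fall, a return to baseline about a week later and a larger area of hypersensitivity over the 21 days. That supports priming by neonatal surgery, hidden at baseline and revealed by the adult incision. If the primed animals have not fully recovered by day 21, report their recovery time as exceeding the observation period.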